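Why would a gene seem to switch off as a tadpole's tail heals? From my reading, it needn't have changed at all. Amputation opens the notochord, a poorly permeable rod, to RNA staining reagents, and wound tissue then reseals it. I take from this that a signal measures access as well as abundance.

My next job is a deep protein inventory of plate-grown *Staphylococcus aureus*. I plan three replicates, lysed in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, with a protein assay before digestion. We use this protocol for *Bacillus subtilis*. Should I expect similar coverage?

I would be assuming that two enclosures open equally well, when the tighter one generally gives up less. *Bacillus* could be my freshly cut tail and *S. aureus* my healed one, though nobody has proved the wall responsible. I should expect gaps that look like unexpressed genes.

The size is a fact about this species: TFA can lose about two thirds of the peptides that bead-beating finds, with killing complete and protein yield unremarkable. Tails can be treated for longer, but harsher acid risks hydrolysis. I'll bead-beat in buffered 8 M urea instead, for three 45-second cycles at 6.5 m/s, and accept TFA only if a split culture of my strain gives comparable peptide counts.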